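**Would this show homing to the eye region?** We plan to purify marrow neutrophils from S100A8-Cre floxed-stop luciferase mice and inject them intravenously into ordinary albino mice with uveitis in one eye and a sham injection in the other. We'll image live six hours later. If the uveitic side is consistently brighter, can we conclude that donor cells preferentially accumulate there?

**Best answer:** Reading a small site in a whole animal raises the question of what else is shining, since luminous neighbours can obscure or distort a local difference. When S100A8-Cre reporter mice are themselves imaged for uveitis, the eyes don't separate reliably, probably owing to light from their skin. LysM-Cre is the better driver for that job.

Such interference requires the surrounding tissue to make luciferase, though, and your recipients have no gene for it. The donors' skin isn't in the imager. Any luciferase signal must come from the cells you transferred.

So yes, that result would support preferential accumulation in or around the inflamed eye. Keep your donors, draw equal regions over both eyes, subtract the usual instrument background and make a paired comparison across mice.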